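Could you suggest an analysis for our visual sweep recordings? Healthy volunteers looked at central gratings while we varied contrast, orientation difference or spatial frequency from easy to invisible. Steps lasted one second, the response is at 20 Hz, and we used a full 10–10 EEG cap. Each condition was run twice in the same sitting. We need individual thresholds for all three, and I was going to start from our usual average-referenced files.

The main change I would make is to use a small occipital reference. Your usual choice preserves amplitude, but it also preserves shared posterior noise and can import distant muscle activity. When the response is concentrated at Oz, subtracting its surroundings can cost proportionally less signal than noise.

First, repair bad channels, as one faulty electrode can spoil a five-channel reference. Use your existing files to verify that the 20 Hz map peaks compactly near Oz. A broad or lateralized response, or noise that is mostly independent between electrodes, may remove the advantage.

Second, at every time point, average Oz, O1, O2, POz and Iz and subtract that value from all channels. Having Oz in its own reference does no harm. It becomes 0.8 × (Oz − mean of the other four), a Laplacian-like difference whose scaling leaves z unchanged.

Third, average each step's trials in the time domain and compute the amplitude spectrum.

Fourth, convert the 20 Hz amplitude to z using the mean and standard deviation of the twelve bins at 13–18 and 22–27 Hz.

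Fifth, choose one electrode per person and condition, whichever has the highest mean z in the easier half of the sweep. Averaging the five reference channels would give you a flat line.

Sixth, follow the sweep from easy to hard. The threshold is the last nonsignificant step that has at least three values above z = 2.33 among the four steps just before it.

Finally, repeat this with the whole-head average. For each stimulus type, compare z-scores, failed estimates and ICC(3,1) across repetitions, with participant bootstrap intervals on the differences.

The evidence is modest and supports better within-session reliability for contrast and orientation, so don't count on a gain for spatial frequency or across days. Validate against behavior before calling any of these perceptual thresholds.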